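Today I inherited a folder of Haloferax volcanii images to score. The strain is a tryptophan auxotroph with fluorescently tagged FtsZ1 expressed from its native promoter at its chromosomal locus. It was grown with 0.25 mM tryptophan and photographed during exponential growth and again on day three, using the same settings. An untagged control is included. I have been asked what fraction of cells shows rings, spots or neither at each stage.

My first thought is whether three days with tryptophan changes how I should read the spots. It would if a tryptophan-inducible plasmid drove this fusion. Then stationary-phase leakage could give dim spots, continuous induction could give much brighter probable aggregates, and a simple percentage would hide the difference.

Here the gene sits on the chromosome under its own promoter. The tryptophan just feeds the auxotroph, so I have no inducer to titrate and no uninduced baseline to recover by regrowth. Ordinary scoring answers the question.

I will outline the cells, set a detection threshold using the untagged control, and hide the sample labels. Then I will classify each cell as having a ring, spots, both or neither, applying the same rules at both stages. Each fraction is the number in that class divided by all cells scored, calculated separately for each culture.

I will send back those fractions with cell counts and representative images, described as the localization of tagged FtsZ1 at each growth stage.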